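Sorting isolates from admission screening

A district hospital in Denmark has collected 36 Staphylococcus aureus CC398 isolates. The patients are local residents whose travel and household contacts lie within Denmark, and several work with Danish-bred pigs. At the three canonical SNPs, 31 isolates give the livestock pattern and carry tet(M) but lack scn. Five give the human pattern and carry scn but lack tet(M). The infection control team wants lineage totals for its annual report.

Before interpreting this assay, consider which animal population could have supplied the isolates. The SNPs recognise the classic livestock lineage prevalent in Europe and North America. They undercount livestock ancestry in China, where a separate animal-adapted clade carries the human alleles. A human result with Chinese connections therefore calls for a genome tree containing regional animal isolates, supported by missing immune evasion genes and markers such as tet(L).

Here the patients, their contacts and the pigs are all Danish. The livestock lineage that predominates around them is the one the assay detects, so the standard procedure applies.

1. Confirm that each isolate belongs to CC398, that both lineage controls gave their expected alleles, and that the no-template control was blank.

2. Read all three positions together. Repeat any missing or conflicting call from a pure colony, and leave it unresolved if the conflict remains.

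3. Assign isolates with the livestock pattern to the classic livestock lineage, and those with the human pattern to the human-associated lineage.

4. Compare the assignments with gene content. Classic livestock isolates usually carry tet(M) and lack scn, whereas human-associated isolates generally show the reverse. Neither gene is decisive alone, because both travel on mobile elements. In this collection, both agree with the SNPs throughout.

5. Count each patient once per lineage, removing any repeat swabs, and state the typing method alongside the totals.

Provided the controls passed and there are no repeats, the team should report 31 livestock-associated and five human-associated isolates. These labels describe ancestry. Establishing how a particular patient acquired the organism also takes an exposure history, since a person can carry a livestock strain without having handled animals. For the annual totals, the existing assay is sufficient and no sequencing is needed.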